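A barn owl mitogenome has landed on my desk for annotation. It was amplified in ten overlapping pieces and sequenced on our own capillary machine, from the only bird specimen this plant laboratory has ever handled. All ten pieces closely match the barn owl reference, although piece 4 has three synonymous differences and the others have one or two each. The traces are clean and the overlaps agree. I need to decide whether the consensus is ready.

Could piece 4 and the remainder come from different owls? If we had processed several, and the pieces pointed to different lineages, I would re-amplify both sides from the original extract, since the lone dissenter is sometimes the authentic one.

But only one bird has ever been here, and every piece is owl. There was no second source to swap with, and three silent changes against one or two is ordinary scatter. I'll keep them, check the reading frames as always, and get on with annotating.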